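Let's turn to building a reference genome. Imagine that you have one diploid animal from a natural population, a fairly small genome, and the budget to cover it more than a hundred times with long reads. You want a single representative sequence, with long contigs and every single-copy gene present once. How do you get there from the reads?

Your reads come from two haplotypes, which can assemble into redundant contigs. Purging deletes contigs without rebuilding any. So when one purge leaves too many, remove the flagged contigs' reads and reassemble from scratch, repeating until none are flagged. In small tunicate genomes assembled from deep Nanopore data with Flye, contiguity typically rises early. We lack a comparison with re-purging and joining.

In other organisms especially, map all reads back and reject rounds showing unspanned joins or newly doubled depth. Then keep the round, last or not, that best balances contiguity and few duplicated BUSCO genes while preserving completeness.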